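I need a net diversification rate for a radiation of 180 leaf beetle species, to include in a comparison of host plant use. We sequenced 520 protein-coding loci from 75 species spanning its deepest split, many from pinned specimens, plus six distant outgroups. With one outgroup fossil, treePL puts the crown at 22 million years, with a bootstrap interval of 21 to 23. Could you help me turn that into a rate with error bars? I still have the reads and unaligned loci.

Ignoring extinction, the rate is ln(180/2) / crown age, so an age half again as old cuts it by a third. Sequence processing alone can cause changes that large by altering the crown's depth relative to the fossil node. The topology may stay put, and bootstraps of one alignment cannot reveal the problem. Establish the age's spread first.

Reproduce your current alignment and build a second from identical material, making sure one is codon-aware. Screen both at roughly 15%, 50% and 80% locus recovery per beetle, protecting the specimens that anchor the two nodes. With the fossil held constant, give every version fresh branch lengths, cross-validated smoothing and dated bootstraps.

Investigate conflicting intervals through depth ratios, outgroup alignments and long tips, changing single steps on shared taxa. Then vary the fossil age and clock model for the highest-quality version and the two extremes.

Convert every age and interval into rates, and carry that sensitivity range into your host comparison. Evidence about these shifts is sparse, so no standard correction can replace the reruns.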